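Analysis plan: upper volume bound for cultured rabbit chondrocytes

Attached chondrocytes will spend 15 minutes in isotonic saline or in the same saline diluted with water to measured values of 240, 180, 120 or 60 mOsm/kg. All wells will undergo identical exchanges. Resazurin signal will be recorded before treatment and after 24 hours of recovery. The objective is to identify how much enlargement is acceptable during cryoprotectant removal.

Shrinkage assays warrant an in-house comparison of two solutes, since sucrose leaves fewer viable adherent bovine pulmonary artery endothelial cells than NaCl after 15 minutes at equal calculated osmolality, with results varying across laboratories. The present treatments contain no added solute, so that concern does not apply, and one dilution series will be analyzed. Yield will be each well's final-to-initial signal ratio divided by the mean isotonic ratio. The lowest osmolality reached before an appreciable decline in yield will define the swelling limit.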